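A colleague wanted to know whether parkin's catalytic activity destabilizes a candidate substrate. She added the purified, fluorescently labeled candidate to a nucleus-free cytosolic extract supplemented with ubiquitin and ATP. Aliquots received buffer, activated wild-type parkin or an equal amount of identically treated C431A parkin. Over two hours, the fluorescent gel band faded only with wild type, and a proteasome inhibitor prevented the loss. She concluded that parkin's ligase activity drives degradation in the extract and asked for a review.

Her conclusion is sound. Rescue by a catalytic mutant becomes ambiguous when the target is being produced from a gene that parkin can repress. Under those conditions, changing the cysteine may relieve repression as well as stop ubiquitination, and intact parkin carrying a nuclear export signal is the more informative comparison.

She, however, supplied a finished, labeled protein to an extract without nuclei. Every molecule in the fluorescent band was present at the start, so reduced transcription cannot explain its disappearance. An export construct would add nothing, since there is no nucleus to leave. The mutant tests the need for catalysis, and the inhibitor ties the loss to the proteasome.

She should finish the analysis in the ordinary way, dividing each band by its time-zero intensity, plotting the fraction remaining and comparing decay rates across independent extract preparations. Her wording properly confines the claim to the extract. Whether the same process sets the endogenous protein's level in cells is a separate question.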